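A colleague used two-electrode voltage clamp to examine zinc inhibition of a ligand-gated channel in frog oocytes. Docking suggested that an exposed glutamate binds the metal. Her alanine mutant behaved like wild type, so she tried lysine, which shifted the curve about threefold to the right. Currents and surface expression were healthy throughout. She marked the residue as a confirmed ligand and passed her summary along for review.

The word "confirmed" should go. An introduced lysine can repel zinc from a distance, so its modest effect cannot cancel the finding that inhibition survives removal of the carboxylate. The site might tolerate losing a ligand, but the model might equally have chosen the wrong residue. She should record the side chain as unnecessary for inhibition and the contact as doubtful. Experience differs among labs, so she should check this channel by reexamining the model, recording from alanine mutants of other candidates and seeking a zinc-bound structure before assigning anything.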